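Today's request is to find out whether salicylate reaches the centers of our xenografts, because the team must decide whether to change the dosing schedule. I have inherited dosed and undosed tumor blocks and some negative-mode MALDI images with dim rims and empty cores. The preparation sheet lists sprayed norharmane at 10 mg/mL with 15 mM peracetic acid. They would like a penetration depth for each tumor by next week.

Any depth I report will mark where salicylate drops below detection, so poor sensitivity could pass for poor delivery. That makes the 15 mM worry me. This additive helps in a tight band around 5 mM, and by 10 mM it already costs signal relative to norharmane alone. Simply cutting it tenfold could carry me past the benefit, since 1 mM hardly does anything.

First I'll put a coated section under the polarizing microscope. Big, uneven crystals would fit an overshoot. Then I'll dry matching 1 mM salicylate spots on undosed rim and core, three for each condition, and spray with 0, 2, 3.5, 5 and 7 mM. I'll score each by its average raw m/z 137.02 intensity over that of the zero. I want an increase that stands clear of the scatter, together with a fine, regular coating, and I'll go lower if it is close. The optimum has little independent support, so I won't just assume 5 mM.

After that I can reimage fresh sections with deuterated salicylate, calibrate on tumor tissue and check for smearing. I'll report each depth with its detection limit.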